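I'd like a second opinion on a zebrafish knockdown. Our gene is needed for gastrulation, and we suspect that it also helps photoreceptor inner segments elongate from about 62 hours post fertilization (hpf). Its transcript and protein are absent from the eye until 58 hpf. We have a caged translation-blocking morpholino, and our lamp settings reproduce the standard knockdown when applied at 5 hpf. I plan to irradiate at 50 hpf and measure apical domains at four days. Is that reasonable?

Yes, go ahead at 50 hpf. Uncaging needs to come nearly a day early when the cells already hold protein that must decay after translation stops. Your gene is not expressed in the eye until 58 hpf, so there is no stock to clear, and the morpholino will be free before the first transcripts appear. Run the usual controls: keep injected, unirradiated siblings until fixation, and stain at 62 hpf to confirm that the protein has failed to appear. Then compare photoreceptor counts and apical domains at four days as planned.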